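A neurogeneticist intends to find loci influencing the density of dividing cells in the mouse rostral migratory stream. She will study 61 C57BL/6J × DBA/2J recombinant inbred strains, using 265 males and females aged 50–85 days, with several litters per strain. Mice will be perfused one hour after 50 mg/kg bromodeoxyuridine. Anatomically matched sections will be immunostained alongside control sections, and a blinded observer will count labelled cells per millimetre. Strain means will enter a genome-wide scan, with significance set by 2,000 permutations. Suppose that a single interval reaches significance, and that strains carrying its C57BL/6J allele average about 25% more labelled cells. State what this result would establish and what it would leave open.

The natural reading is that the interval contains variation affecting the density of S-phase cells in the stream, with the C57BL/6J allele raising it. The permutations control false positives across the genome, and one hour is too short for migration or later survival to contribute much.

Proliferation declines with age, so could the 35-day spread be responsible? Strains carrying the C57BL/6J allele, roughly thirty of them, would have to be consistently younger at sampling than the rest. All the mice are young adults, each strain mean draws on several litters, and nothing links collection age to genotype at this interval. The average age difference between allele groups should be a few days at most, far too little to produce 25%. Age will mainly add noise.

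The genetic reading therefore holds, establishing a quantitative trait locus in this panel. It leaves open the causal gene, whether progenitor number or cell-cycle kinetics differs, whether more neurons reach the olfactory bulb, and the exact effect size, which discovery scans tend to overestimate.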